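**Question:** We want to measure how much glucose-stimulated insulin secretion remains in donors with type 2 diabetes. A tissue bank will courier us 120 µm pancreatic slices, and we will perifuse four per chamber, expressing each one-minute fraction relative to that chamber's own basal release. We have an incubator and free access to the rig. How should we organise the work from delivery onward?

**Best answer:** Unequal islet numbers are the usual concern, but dividing by each chamber's basal release largely handles that.

Think instead about what the cells will just have been through. Living material responds to handling, and the response is easily credited to the biology under study. When bacteria are used to deliver reporter genes into cotton seedlings, for example, the delivery itself activates wound genes, which can be mistaken for normal regulation.

Your tissue will have been sliced and transported, and any resulting sluggishness would be blamed on diabetes. You would underestimate the function that remains.

Cutting, and probably shipping, suppresses the glucose response for a while, and a few hours in buffer don't seem to bring it back. Give the slices about 24 hours in culture, counted from delivery, although the benefit after shipping is inferred. Use coated, gas-permeable dishes for oxygenation, at 30 °C, with up to three slices in 1 mL of medium containing protease inhibitors, replaced every 8–12 hours. Do your low-glucose washes and perifusion the next day.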